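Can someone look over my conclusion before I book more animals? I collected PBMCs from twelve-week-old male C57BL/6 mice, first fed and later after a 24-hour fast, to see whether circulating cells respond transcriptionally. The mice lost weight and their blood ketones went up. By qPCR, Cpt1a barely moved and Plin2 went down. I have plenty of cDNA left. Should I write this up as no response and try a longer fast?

**Best answer:** Reporting no response would mislabel what may be a perfectly good experiment. You picked PPARα targets, which go up in PBMCs from fasting people. After a day's fast in mice, lower Plin2 is expected, and neither Cpt1a nor Slc25a20 clearly rises. Nobody knows exactly why, although fasting stage may contribute.

Spend your leftover cDNA on Srebf1, Insig1 and Scd1. These follow SREBP-1, which is repressed when insulin drops, so you are looking for three decreases.

Take each target's Ct minus the average reference Ct, then subtract the fed result from the fasted result to get ΔΔCt. If 2^(−ΔΔCt) is below one for all three across your cohort, that supports a response alongside your weight and ketone data. Mice with low starting expression often fall less. If nothing falls, ask whether your controls had really eaten, whether the assays are near their floor and whether the cell mix changed.

The evidence is slim and not every lab sees the same thing, so try several of your pairs first.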